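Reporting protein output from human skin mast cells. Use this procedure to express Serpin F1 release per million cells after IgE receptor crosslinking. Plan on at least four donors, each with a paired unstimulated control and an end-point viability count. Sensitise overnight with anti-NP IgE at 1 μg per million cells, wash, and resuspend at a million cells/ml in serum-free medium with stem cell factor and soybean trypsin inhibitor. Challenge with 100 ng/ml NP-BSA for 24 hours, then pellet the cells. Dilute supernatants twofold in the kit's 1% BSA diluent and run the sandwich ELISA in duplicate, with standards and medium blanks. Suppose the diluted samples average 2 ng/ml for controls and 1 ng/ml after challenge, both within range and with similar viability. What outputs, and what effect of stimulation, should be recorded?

Let's imagine the halving is false despite good blanks, standards and viability. We would need something peculiar to stimulated supernatants that hides or destroys Serpin F1.

NP-BSA is one candidate. After dilution we have at most 50 ng/ml, against about 5 mg/ml of BSA from the diluent, a hundred-thousandfold excess. The carrier therefore adds nothing appreciable, and the kit antibodies have no reason to recognise NP. We can dismiss that.

Released granule proteases are more credible, because they have 24 hours to act and our standards never encounter them. However, the soybean trypsin inhibitor suppresses chymase and cathepsin G, major causes of protein loss in these cultures. Tryptase escapes it, but its active sites face a narrow central pore, restricting access for folded proteins such as this roughly 50 kDa serpin. Residual cleavage would have to erase half the immunoreactivity, which is possible but not our leading expectation. Before claiming a secretory mechanism, we could compare recovery of Serpin F1 incubated in both cell-free supernatants.

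Correcting for the twofold dilution gives us 4 and 2 ng/ml, and each millilitre represents a million cells. We should record 4 ng per million cells for controls and 2 ng per million cells after challenge, over 24 hours. IgE receptor crosslinking therefore reduced net Serpin F1 output by 2 ng per million cells, or 50%.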